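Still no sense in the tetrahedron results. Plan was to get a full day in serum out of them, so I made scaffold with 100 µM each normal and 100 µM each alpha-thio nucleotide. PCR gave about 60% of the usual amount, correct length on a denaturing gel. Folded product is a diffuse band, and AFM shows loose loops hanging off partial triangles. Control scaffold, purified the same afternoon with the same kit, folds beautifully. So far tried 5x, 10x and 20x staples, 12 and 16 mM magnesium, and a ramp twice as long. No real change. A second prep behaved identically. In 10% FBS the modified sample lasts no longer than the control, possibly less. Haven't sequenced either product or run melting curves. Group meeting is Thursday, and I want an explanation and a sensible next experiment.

My best bet is too much phosphorothioate. At 50% thio, PCR still works but folding fails, possibly through weaker pairing, and extra staples won't rescue it. Loose loops would explain the poor serum survival.

1. Remake the scaffold at 20%, using 160 µM normal and 40 µM thio for each nucleotide. The optimum is approximate, so fold 0, 10, 15 and 35% alongside, ramping down to 20 °C. Choose by AFM and serum survival.
2. Leftover complementary strand could compete with staples, especially if removed by lambda exonuclease, which phosphorothioates block. A native gel of scaffold alone should show this, and biotin strand separation would fix it.
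3. Mutations are less likely. Sequencing will tell you whether to change polymerase.

Before Thursday, run the native gel and melts. Even 20% protects only partly, so your fallback for 24 hours in serum is normal scaffold, coated after folding with oligolysine-PEG at about 1:1 N:P.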